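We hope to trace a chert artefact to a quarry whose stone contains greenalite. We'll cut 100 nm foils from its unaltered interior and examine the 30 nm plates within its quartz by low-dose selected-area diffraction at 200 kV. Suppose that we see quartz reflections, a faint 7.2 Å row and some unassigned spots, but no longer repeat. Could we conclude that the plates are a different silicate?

Alteration during burial is the obvious objection, but sampling the unaltered interior meets it. The difficulty is that you would be arguing from a missing weak signal in a pattern ruled by another crystal. An enclosing lattice can swamp faint reflections and generate false ones by double diffraction. Quartz could thus explain both your unassigned spots and the apparent lack of a superlattice, and you might reject the right quarry. Nor does 7.2 Å decide anything, since related layer silicates share it.

Remove the quartz reflections before judging. Quartz amorphizes under the beam more quickly than greenalite, for no established reason, though you should check this on a dispensable plate from your stone. Calibrate, document the textures and save a first pattern. Then irradiate the selected area with a spread beam until a halo near 4 Å replaces the quartz spots. Spots due to double diffraction through quartz will vanish too. Examine several plates edge-on at different orientations, with a camera length and beamstop that resolve 0.43 nm⁻¹, and identify greenalite by the roughly 23 Å repeat together with 7.2 Å.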